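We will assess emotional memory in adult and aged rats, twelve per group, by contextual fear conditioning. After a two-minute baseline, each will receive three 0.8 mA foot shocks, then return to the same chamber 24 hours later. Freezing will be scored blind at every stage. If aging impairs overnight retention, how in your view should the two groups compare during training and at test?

Suppose the aged rats froze less at test, the training records looked normal, and the conclusion of poor retention was nevertheless wrong. The hidden step could be shock perception, since equal current does not guarantee an equally aversive experience, and immediate freezing could saturate despite a modest difference. For this to explain a substantial deficit, however, 0.8 mA would have to be appreciably less effective in old animals. That current is well above usual flinch and jump thresholds, which are roughly a few tenths of a milliampere, and healthy aged rats generally respond vigorously to it. A large sensory loss should also slow the rise in freezing across the three shocks, which is being scored. This explanation is therefore unlikely if the acquisition curves match.

The opposite error would be a missed deficit because old rats move less and their inactivity is counted as freezing. Inactivity large enough to conceal a meaningful difference should show in the two-minute baseline, and scoring complete immobility apart from breathing limits the confusion. A ceiling at test could also hide mild forgetting, but three shocks at this intensity usually leave room to see a decline, and any ceiling would be evident in the scores. Neither concern undermines the design.

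If aging impairs overnight retention, both groups should freeze very little at baseline and show a similar increase over the three shocks, ending training at comparable levels. At 24 hours, adults should freeze substantially, while aged rats should freeze less, though probably still above their baseline. The informative result is a group difference that emerges at test after comparable acquisition, and that pattern would reasonably support impaired retention of contextual fear. If aged rats already froze less during training, the later difference could not be assigned specifically to retention.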